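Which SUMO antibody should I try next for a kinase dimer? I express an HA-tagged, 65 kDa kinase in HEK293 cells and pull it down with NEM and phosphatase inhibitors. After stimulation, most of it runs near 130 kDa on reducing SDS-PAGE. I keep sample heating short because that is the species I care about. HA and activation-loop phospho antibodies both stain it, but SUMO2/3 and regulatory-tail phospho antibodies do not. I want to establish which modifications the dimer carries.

Try your current antibodies on dissociated kinase first. Preserving the dimer may also preserve structure that hides SUMO and the tail phosphosite after transfer. The effect is epitope-specific, so activation-loop staining cannot validate either negative.

Split your washed beads evenly and keep one portion as your briefly heated comparison. Give the rest a long incubation in 125 mM Tris-HCl (pH 6.8), 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue, which is standard 2× loading buffer. The supporting evidence is narrow and sets no universal time, so sample 5, 15, 30 and 60 minutes at 95°C. Go longer and cooler if fragments appear.

Pick the earliest point where nearly all HA signal has moved down into monomer, then probe it beside the comparison with all four antibodies and positive controls. Watch for emerging tail phosphorylation near 65 kDa and singly SUMOylated, HA-positive kinase near 80–85 kDa. Confirm the latter with SUMO protease. If the comparison already contains plenty of modified monomer, isolate the dimer before dissociating it.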